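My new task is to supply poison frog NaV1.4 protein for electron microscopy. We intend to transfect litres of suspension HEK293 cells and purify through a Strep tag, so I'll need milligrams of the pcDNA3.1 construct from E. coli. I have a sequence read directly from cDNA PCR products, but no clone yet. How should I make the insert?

So much DNA means many bacterial generations with a long gene on board. If losing part of it lets a cell divide faster, which is probably how such inserts decay, scaling up favours the damaged copies. Codons chosen for yield needn't stop this. I could end up transfecting mostly broken plasmid and blaming my purification for the missing protein.

Since this frog gene can rearrange even after ordinary optimization, I'll use the approach that stabilizes it, thin as the evidence is: resynthesis with the same amino acids and as many changed bases as practical. I'll select the synonyms most unlike the native codons, weed out new repeats and promoter-like motifs, and have the supplier's optimization disabled. I'll digest and fully sequence the large preparation itself, then test expression in a small culture, because a stable gene may still yield little protein.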